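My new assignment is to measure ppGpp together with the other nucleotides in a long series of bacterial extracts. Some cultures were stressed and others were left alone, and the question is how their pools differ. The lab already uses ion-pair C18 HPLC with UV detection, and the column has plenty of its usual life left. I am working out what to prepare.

I need 50 mM EDTA at pH 8.0. Otherwise ppGpp may split within 30–50 injections and read low, probably because of metals that solvent cleaning misses. If the column tolerates that pH, I will flush it roughly every 20–25 injections, rinsing with 5% acetonitrile on both sides and then restoring the ion-pair reagent. That spacing is tentative, so regular ppGpp standards will guide me. Should realistically spiked extracts remain unmeasurable after washing, I will quantify ppGpp and pppGpp separately by anion exchange.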